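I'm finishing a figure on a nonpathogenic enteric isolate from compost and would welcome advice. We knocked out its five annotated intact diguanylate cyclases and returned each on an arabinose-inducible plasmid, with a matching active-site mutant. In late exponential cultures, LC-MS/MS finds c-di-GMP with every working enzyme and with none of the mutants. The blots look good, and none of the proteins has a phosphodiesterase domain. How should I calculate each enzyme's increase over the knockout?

You first need to measure the knockout carrying empty vector. So far, you have shown that the enzymes produce c-di-GMP, but the starting level is unknown. Such a knockout can hold roughly wild-type amounts and lose all detectable signal when a dead cyclase is expressed. Interference with dimers and increased degradation are possible explanations, and neither your blots nor the domain content excludes them. All five mutants could share the effect. It has a narrow evidence base and labs report differing outcomes, so check your isolate directly.

Run the empty-vector knockout, empty-vector wild type and all the add-backs together. Give them the same arabinose and antibiotic, and harvest at the same phase. Use this panel for any phenotypes too, because a dead enzyme can sometimes mimic the working one.

For your figure, subtract the empty-vector knockout from each active strain. Subtract it from each mutant to show that protein's own effect. The active-to-mutant difference tests catalytic dependence but may overstate the increase.

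Plot nondetects as upper bounds. If the baseline were three times the detection limit, an undetectable mutant would mean at least a threefold reduction. If the baseline is itself undetectable, state the limit and report no detectable accumulation under these conditions.

Should a pool remain, revisit the cyclase pseudogenes. Look for an intact catalytic domain after the stop or frameshift and for nearby start codons, since restart or readthrough may produce enzyme. Clone each candidate through to its intact ortholog's stop, tag both ends to see fragments, and compare c-di-GMP against empty vector and a version without the domain. Because overexpression proves only capability, delete positives from the knockout and compare each with its immediate parent. Some signal may persist even then.

Finish with a riboswitch reporter in several media and growth phases, as late exponential cultures could miss accumulation elsewhere.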